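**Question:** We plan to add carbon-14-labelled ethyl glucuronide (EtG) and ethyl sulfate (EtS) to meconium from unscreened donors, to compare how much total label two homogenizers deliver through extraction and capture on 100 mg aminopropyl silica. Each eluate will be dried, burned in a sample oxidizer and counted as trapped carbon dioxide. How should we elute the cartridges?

**Best answer:** Native metabolites in unscreened meconium are the obvious worry, but they carry no tracer and won't add to your counts.

A subtler issue is sending a crude eluate into a sensitive measurement, where accompanying molecules can depress the response and imitate poor recovery. For LC-MS/MS, meconium therefore needs ammonia in acetonitrile to elute EtS alone, followed by 1% formic acid in methanol to clear interferences and 3% to elute EtG.

To interfere, however, those molecules must survive until detection. Your oxidizer burns them, including the pigments that could otherwise quench scintillation. Nor do you need the two metabolites apart, since you want total label.

Use the ordinary single elution. Wash the loaded cartridge with 1 mL of methanol, dry it, and elute both compounds with fresh 5% ammonium hydroxide in methanol. Then dry, burn and count as planned.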